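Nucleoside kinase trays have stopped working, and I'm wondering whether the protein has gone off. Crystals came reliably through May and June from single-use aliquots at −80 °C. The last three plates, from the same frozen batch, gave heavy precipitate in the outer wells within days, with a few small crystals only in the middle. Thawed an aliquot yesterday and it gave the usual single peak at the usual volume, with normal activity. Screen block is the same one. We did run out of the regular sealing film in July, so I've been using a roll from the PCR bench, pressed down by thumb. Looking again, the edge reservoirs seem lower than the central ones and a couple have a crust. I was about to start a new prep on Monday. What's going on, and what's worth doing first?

Your plates are almost certainly drying out through the new seal. Low, crusted edge reservoirs mean water is escaping, which drives the outer drops into precipitate while the better protected middle ones still crystallise. Many PCR films need heat or firm, even pressure to seal. With a normal peak and normal activity, the protein looks fine, so hold off on Monday's prep.

- Order the regular film, and meanwhile borrow some or use clear tape sold for crystallisation. Press it onto dry rims with a roller or flat paddle, paying attention to the edges.
- Set one plate with the same protein batch and screen block. If you can spare the protein, set a second with the PCR film for comparison.
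- For a quicker check, seal two plates of water, one with each film, and weigh them daily. A leak shows as steady weight loss.
- Reseal the existing plates and keep the small crystals for seeds. The dried wells are not worth rescuing.

If a properly sealed plate holds its volume but still precipitates, try fresh screen solution, especially if the block was also resealed with PCR film and has concentrated. Only if that fails would I make new protein.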